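Say you want enough antifungal peptide to slow a yeast without stopping it. You know that salt weakens such peptides, so you raise all your buffer doses tenfold for growth medium. Some cultures never grow, because certain peptides lose no potency, probably owing to salt tolerance and the different assay conditions.

Or say you want faster two-photon images. Many dyes bleach with the cube of laser power, so you hold back. Yet DAPI, in fixed specimens excited near 590 nm, bleaches no more steeply than the square, and nobody knows why. Each time, a familiar multiplier describes somebody else's molecule.

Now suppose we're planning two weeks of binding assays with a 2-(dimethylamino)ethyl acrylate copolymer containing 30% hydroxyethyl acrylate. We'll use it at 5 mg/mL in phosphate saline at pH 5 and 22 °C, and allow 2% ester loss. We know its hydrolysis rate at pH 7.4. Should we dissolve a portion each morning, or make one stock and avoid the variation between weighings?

The single stock depends on a multiplier too, and an imported multiplier gives you the behaviour of its source. For salt or laser power, read pH. For the typical peptide or dye, read a simple ester, which would slow 250-fold. Our earlier mistakes overstated a penalty, but this one overstates protection, so we'd be calling altered polymer intact.

What you have to know is that this polymer slows only about 6.5-fold during its rapid first day, and 22-fold in the slower stretch afterwards. At pH 5, the initial constant is about 0.016 per day. Divide our budget of 0.020 by that, and you can count on roughly thirty hours. Anything longer needs NMR measurements of both phases in this very buffer. So dissolve a portion each morning, check its pH, and use it that day.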